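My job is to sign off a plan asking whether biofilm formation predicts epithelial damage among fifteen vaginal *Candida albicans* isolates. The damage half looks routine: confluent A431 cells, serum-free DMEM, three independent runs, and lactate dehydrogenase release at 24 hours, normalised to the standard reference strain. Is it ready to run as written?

I notice that one borrowed recipe has to serve a varied collection. Wherever needs differ, that shortchanges the candidates it fits worst. Glial progenitors, I recall, make few dopamine neurons in the conversion medium used for fibroblasts, yet do far better in a different, simpler one.

Our recipe comes from epithelial culture, although it's the fungus that must perform by growing hyphae. If the isolates can't, their scores will collapse towards background, and I might wrongly report no link with biofilms.

So it isn't ready. Serum-free DMEM leaves most vaginal isolates poorly filamented, even when the reference does plenty of damage. I'll specify serum-free, phenol red-free RPMI-1640, with one yeast per 100 epithelial cells for 24 hours, and ask for a pilot confirming hyphae and above-background damage in several isolates.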